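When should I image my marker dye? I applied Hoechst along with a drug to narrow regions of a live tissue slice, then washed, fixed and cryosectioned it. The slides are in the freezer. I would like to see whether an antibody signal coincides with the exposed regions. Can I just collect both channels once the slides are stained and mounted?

Your pattern arises because Hoechst labeled only the nuclei it reached in living tissue. It can survive fixation and cutting, yet spread to all nuclei when sections are wetted, so even a preview in buffer may mislead you. Warm the slides in a closed container with desiccant, air-dry them in darkness, and image them without buffer, mountant or coverslip. Then immunostain and align to that dry image using edges and holes. The evidence for spreading is only qualitative, so compare a spare section before and after wetting.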